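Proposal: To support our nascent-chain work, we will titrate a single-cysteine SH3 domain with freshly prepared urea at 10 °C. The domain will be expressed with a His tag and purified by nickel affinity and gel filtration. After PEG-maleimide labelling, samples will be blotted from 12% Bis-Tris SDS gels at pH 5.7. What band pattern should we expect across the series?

Review: Carbamylation is the customary objection, but fresh, cold urea makes it negligible.

Comparing differently pretreated samples on one gel does raise the question of whether their history will affect their migration. It can, even under denaturing conditions: with stalled ribosome complexes on this very gel, peptidyl-tRNA can run faster after intermediate urea, mimicking cleavage or a folding transition. The reason is unknown, but the shift requires attached tRNA, and vanishes when RNase A removes it.

Your purified domain has no tRNA, so that behaviour isn't expected. You should see two level rows, with intensity passing from the unlabelled protein to the slower, PEG-bearing form as the domain unfolds, provided that its cysteine is buried when folded. Quantify both rows in the ordinary way, within the blot's linear range, and fit the labelled fraction against urea concentration.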